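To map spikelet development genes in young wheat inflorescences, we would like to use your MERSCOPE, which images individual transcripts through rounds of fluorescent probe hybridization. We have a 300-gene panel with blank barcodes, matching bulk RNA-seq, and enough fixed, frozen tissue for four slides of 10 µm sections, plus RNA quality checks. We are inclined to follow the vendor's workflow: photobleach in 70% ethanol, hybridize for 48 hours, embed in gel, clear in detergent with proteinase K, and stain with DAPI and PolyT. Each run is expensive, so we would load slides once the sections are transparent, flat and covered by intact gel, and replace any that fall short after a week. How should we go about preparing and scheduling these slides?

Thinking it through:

The vendor's workflow and its visual checkpoints were built around animal tissue, where removing lipid and protein takes away most of the cloudiness and much of the background together. Our sections also have cell walls. Detergent and proteinase K leave cellulose and wall-bound phenolics in place, so we need to consider what those could do to a run.

Probe access seems a small concern. At 10 µm, the section is about one meristem cell thick, so most cells are cut open, and 48 hours is generous for diffusion. Chlorophyll should also matter little, since young inflorescences contain little and ethanol extracts it. Stiff walls could encourage lifting, but requiring flat sections under intact gel already covers that.

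Transparency is harder to trust. Cloudiness comes from light scattering, whereas decoding depends on faint spots standing above fluorescent background over many rounds. A clear section could still glow enough to corrupt barcodes, wasting a run. Equally, a section could remain visible because of its walls while its transcripts are perfectly readable. Another week in protease would not remove those walls, and a replacement would have the same ones. With only four slides, we risk discarding usable material as well as loading poor material.

We would keep the vendor's chemistry and the requirements for good RNA, flatness and intact gel, with two precautions. First, we should replace the transparency and one-week rules with a fluorescence check in the readout channels before adding fluorescent readouts, giving bright sections further clearing and bleaching and retaining those that are merely hazy. Second, we should take one slide through imaging while the remaining tissue stays frozen, judging it by transcripts per cell, blank barcode rates and agreement with bulk RNA-seq. That slide then sets the clearing time and acceptable background for the other three. We are fairly confident that appearance alone is an unreliable guide, though much less sure that background will prove limiting in tissue this young.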